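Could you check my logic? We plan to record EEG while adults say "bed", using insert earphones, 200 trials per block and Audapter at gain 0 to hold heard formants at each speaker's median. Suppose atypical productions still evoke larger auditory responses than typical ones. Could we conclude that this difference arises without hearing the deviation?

Not yet. Your inference treats a disabled signal as an absent one. Disabling often leaves a remainder, which then drives effects credited to something else. When the protein GDF15 has its cutting site mutated, some cells still release a mature-sized product, possibly by cutting nearby, and its effects can be misassigned to the precursor.

Here, deviation surviving in the earphones could pass for an internal signal. Audapter at gain 0 can leave about half the measured deviation, probably through tracking and filtering errors. Record microphone and earphone audio, track both independently offline, and divide mean heard distance from the median by mean produced distance for each speaker. Include the vowel's early portion. Unless heard deviation is negligible there, conclude only that the response survives partial attenuation.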